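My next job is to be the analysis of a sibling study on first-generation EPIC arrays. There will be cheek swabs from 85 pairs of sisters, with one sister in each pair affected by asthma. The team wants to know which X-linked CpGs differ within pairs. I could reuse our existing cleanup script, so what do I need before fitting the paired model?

Sisters can carry different variants, so pairing won't spare me from filtering polymorphic probes. I can't trust the script's overall removal rate either, because EPIC lists cover the X unevenly. I'll look up our list's SNP reference, join the list to the manifest and count its X entries. I want a recent reference and around 170–250 probes at minor allele frequencies above 1%. If I have both, the list stays. If the reference is old or I find a few dozen at most, I'll bring in Zhou 2017 and recount before modeling.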